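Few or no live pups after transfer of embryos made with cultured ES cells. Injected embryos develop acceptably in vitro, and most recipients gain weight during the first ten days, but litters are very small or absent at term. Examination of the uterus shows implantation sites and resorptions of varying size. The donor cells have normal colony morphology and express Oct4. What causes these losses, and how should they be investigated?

The likeliest cause is an epigenetic or chromosomal defect in the donor cells. Implantation followed by resorption shows that transfer is working, and neither morphology nor Oct4 tests the ability to make a fetus.

Suspect imprint loss first, particularly after prolonged culture with a MEK inhibitor or in XX lines. Measure methylation at the H19 DMR and IG-DMR by bisulfite sequencing of feeder-depleted cells, expecting about 50% in diploid cells and nearly complete methylation in androgenetic haploids. Next comes aneuploidy, especially trisomy 8 or 11, so count 20 to 30 spreads or use shallow sequencing. Test for mycoplasma too.

Embryo handling and recipient problems are less likely. The quickest way to separate them is to transfer sham-injected fertilized embryos alongside embryos made with the suspect cells and a proven line. If all fail, check the media, recipients and animal room. Examine some pregnancies at E10.5 to E12.5, and deliver others by caesarean at term with fosters ready, since small litters are often overdue or eaten.

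Lost imprints rarely recover, so return to an early vial or rederive, limiting MEK inhibition. For mouse androgenetic haploids, derive on feeders with LIF, Src and GSK3 inhibitors and serum, then change the base to serum-free N2B27 after one or two passages, since paternal imprints erode if they stay in serum medium. Subcloning can rescue a line with mixed karyotypes. Failing that, diploid cells may still transmit through conventional chimeras made with fewer injected cells, while for androgenetic haploids that have lost imprints, deleting both DMRs substantially improves birth rates.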